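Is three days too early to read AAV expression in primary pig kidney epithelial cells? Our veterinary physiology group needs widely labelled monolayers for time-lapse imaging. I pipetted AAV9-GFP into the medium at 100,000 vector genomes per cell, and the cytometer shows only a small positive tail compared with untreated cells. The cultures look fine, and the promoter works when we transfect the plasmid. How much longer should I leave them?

Try another capsid before waiting longer, because extra days cannot rescue cells the vector never entered. AAV9 often disappoints in culture. For human renal monolayers and kidney organoids, AAV6 is the first choice: three days at your dose can give widespread fluorescence where AAV2 and AAV9 give little. That ranking may not hold in pigs, so screen it. Put identical GFP cassettes in AAV6, AAV2 and AAV9 onto separate wells at your current dose. At 72 hours, count positive live single cells, gating on untreated ones, and keep the best-tolerated effective capsid.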